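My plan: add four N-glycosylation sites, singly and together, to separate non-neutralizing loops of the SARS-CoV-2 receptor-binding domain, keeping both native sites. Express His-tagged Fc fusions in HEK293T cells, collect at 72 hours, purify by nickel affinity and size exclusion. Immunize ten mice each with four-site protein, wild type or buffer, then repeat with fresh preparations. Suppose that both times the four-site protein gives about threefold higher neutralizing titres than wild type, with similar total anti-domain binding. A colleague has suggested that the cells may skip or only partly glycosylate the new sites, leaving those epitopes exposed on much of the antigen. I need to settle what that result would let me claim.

The obvious reading is that the four-site protein is the better immunogen. It gives about threefold more neutralization for a similar amount of binding antibody, and does so again with fresh preparations.

Could incomplete glycosylation undo that? It is quite possible, since added sequons are often only partly used. If each site were independently 80% occupied, only about 40% of molecules would carry all four glycans. However, an empty site leaves its loop exposed much as it is in wild type, so skipping should make the two antigens more alike and shrink any benefit of masking. It offers no reason for a false threefold advantage. The mice received the actual mixture of glycoforms, and the titres already include whatever that mixture failed to cover.

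Occupancy would matter if I claimed that all four epitopes were hidden, or that a particular glycan caused the gain, since the substitutions could also affect folding or stability. Those statements would need glycopeptide mass spectrometry and epitope mapping of the sera. The comparison between immunogens depends on neither.

The straightforward reading therefore holds. I can claim that, as an Fc fusion made in HEK293T cells, the four-site construct reproducibly elicits about threefold higher neutralizing titres in mice than wild type, without a matching rise in total anti-domain binding. That is a better-quality antibody response, consistent with redirection towards neutralizing epitopes.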